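Deleting a fungal sensor protein is meant to reveal whether a fungicide triggers a stress response through it. At doses far beyond those that stop growth, however, the mutant responds anyway. Nobody knows how the signal gets through, but the sensor's importance at lower doses is obscured.

A pull-down test asks whether one protein can fish another out of a cell extract. If the pair touch at two places, a mutation can destroy one contact while the other keeps the test positive. The damage appears only when each contact is tested alone.

In both cases, the result survives because there is another way to produce it.

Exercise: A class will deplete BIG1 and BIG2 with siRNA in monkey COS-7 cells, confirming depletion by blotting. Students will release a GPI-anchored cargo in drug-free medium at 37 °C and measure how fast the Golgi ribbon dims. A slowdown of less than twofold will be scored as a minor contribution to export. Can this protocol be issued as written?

Solution: Dimming, like a positive pull-down, says nothing about the means. BIG1/2 is the counterpart of the deleted sensor or broken contact. The likely second route is known from HeLa cells, where losing BIG1/2 activity leaves cargo escaping in microtubule-dependent, apparently unsorted tubules. If COS-7 cells share it, students could score a serious defect as minor.

As with the two contacts, the remedy is to disable the alternative. Give control and depleted cells either vehicle or 10 µM nocodazole, from four hours before release through two hours of imaging. Confirm that this scatters the stacks and leaves controls able to export. A greater relative delay in nocodazole would indicate masking. Do not demand a complete block, since knockdown may leave working protein. Before assigning any score, have students also compare the numbers of cargo-bearing tubules in control and depleted cells with microtubules intact.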